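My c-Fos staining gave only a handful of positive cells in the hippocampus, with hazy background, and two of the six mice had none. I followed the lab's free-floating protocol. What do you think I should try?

My best bet is weak detection, most likely from the primary antibody, since low expression alone wouldn't explain the haze. First, look at piriform cortex and the paraventricular thalamus in the sections you already have, as both usually contain some c-Fos. Crisp nuclei there suggest a quiet hippocampus, while haze everywhere points to staining or fixation.

- The primary may be old or at the wrong dilution. Check whether the protocol was written for the same antibody, because many date from a discontinued Santa Cruz polyclonal. Try a fresh aliquot at 1:500, 1:2,000 and 1:5,000 for 48 hours at 4 °C, with 0.3% Triton and 5% serum from the secondary's host. Keep sections moving and wash four times for ten minutes.
- Fixation may have varied, especially if the two blank brains were pink or soft, or show blood in their vessels. Next time, flush until the outflow clears, perfuse fresh 4% PFA and postfix every brain overnight. If these sat in fixative for days, try pH 6 citrate at 80 °C for 20 to 30 minutes.
- There may have been little c-Fos to find. Home-cage mice have few positive hippocampal cells, and the dentate gyrus is sparse even after a task. Perfuse about 90 minutes after the stimulus, staggering the mice so that each gets the same interval.
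- The detection reagents may be causing the haze, in which case a no-primary section will be hazy too. For DAB, quench with 0.3% hydrogen peroxide for 20 to 30 minutes. If your primary is mouse, switch to rabbit, since anti-mouse secondaries bind the tissue's own IgG.

I'd run one small pilot with your best mouse and one blank mouse, testing the three dilutions with and without retrieval. Include a no-primary well and, ideally, a colleague's known positive section. If that section also fails, buy a well-validated rabbit monoclonal and fresh secondary before using any more experimental tissue.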